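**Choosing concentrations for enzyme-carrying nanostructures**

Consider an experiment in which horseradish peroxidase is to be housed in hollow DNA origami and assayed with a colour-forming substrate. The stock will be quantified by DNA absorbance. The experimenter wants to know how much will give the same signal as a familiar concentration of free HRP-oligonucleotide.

Matching molarities can miss badly. Some open tubes give about a fifth of the free rate, while well-loaded closed cages can approach tenfold higher turnover. Laboratories differ, for reasons still unknown, so calibrate each construct.

In the intended buffer and substrate, compare a dilution series of origami, cleared of unbound enzyme, with conjugate plus origami lacking capture strands. Take blank-corrected initial rates where they are proportional to concentration. Express each per mole, and divide the origami value by the conjugate value. Work at the familiar concentration divided by this ratio.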